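Looking at Petri dishes, you might decide that stony Cordia seeds need only the hormone gibberellin. In watered soil, however, it fails alone, possibly through leaching, and succeeds alongside acid scarification and rooting hormone. A ranking can belong as much to the test conditions as to the things tested.

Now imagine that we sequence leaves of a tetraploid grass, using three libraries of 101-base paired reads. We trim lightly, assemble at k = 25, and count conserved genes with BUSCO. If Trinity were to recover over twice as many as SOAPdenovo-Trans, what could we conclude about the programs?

Once more we have tried our competitors in just one environment, which flatters whichever is at home there. Light trimming is our dish. It happens to help Trinity a little, while it can halve recovery by SOAPdenovo-Trans at this k. We could say that Trinity won on these reads, but calling it the better assembler would go too far.

Each program needs its own trimming. So correct the reads with Rcorrector, and for SOAPdenovo-Trans, clip adapters, apply a four-base Q15 sliding window and drop reads under 30 bases. Let nearly a quarter go if necessary. Then try k = 21 and multiple k-mers, where it can draw level or win, and set those assemblies against Trinity's.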